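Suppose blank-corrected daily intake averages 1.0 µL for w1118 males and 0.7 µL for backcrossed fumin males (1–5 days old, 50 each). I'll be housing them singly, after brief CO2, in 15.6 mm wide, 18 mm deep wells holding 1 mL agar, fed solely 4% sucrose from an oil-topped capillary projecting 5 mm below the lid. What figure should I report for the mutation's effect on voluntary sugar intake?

The difference is 0.3 µL per fly per day. Since 4% sucrose contains 40 µg per microlitre, controls take about 40 µg daily and mutants about 28 µg. The question is whether something other than feeding behaviour could produce that gap.

One candidate is physical access. A millilitre of agar fills a 15.6 mm well to about 5 mm, leaving roughly 13 mm of headspace and placing the capillary tip about 8 mm above the surface. A fly therefore has to walk up the wall, across the lid and down the capillary, or make a short flight. The walk is roughly 25 mm, which takes a healthy young fly seconds. To lose 30% of their intake this way, mutants would need a motor defect severe enough to prevent that trip repeatedly, despite having all day to make it. However, fumin flies lack a functional dopamine transporter and are characteristically hyperactive and short-sleeping, so an inability to cover this distance is unlikely. Restlessness might shorten their meals, but that would be part of the behavioural effect being measured.

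Evaporation also deserves consideration, because the volumes are small. The oil cap and moist agar limit it, and the blanks estimate what remains. Any leftover error shared by both genotypes cancels in the absolute difference. Even an error of 0.1 µL in both means would only move the percentage reduction to between about 27% and 33%.

The figure to report is a 30% reduction in voluntary sucrose intake in this capillary assay, equal to 0.3 µL, or about 12 µg of sucrose, per fly per day relative to w1118. Backcrossing supports attributing it to the mutation. The confidence interval should come from the individual fly values, with 50 flies per genotype.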